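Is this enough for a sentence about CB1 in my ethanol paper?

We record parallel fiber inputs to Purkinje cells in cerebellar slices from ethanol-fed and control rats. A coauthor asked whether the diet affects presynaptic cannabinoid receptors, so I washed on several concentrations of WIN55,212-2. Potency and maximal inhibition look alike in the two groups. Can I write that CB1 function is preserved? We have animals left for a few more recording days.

So far, you can write only that WIN responses are preserved. A high-efficacy agonist may give an ordinary curve, EC50 included, at terminals that barely respond to their own endocannabinoids. Spare receptors are the suspected explanation.

Spend those days on the natural ligand 2-AG and the partial agonist THC, which expose lost function sooner. Start around 0.1–10 µM for 2-AG and 0.01–1 µM for THC. Those are culture ranges, so adjust them until your slice responses plateau. Evoke currents at 0.1 Hz, for WIN too, because rapid stimulation blunts partial agonists. Express inhibition as 100 × (1 − drug amplitude/baseline amplitude) and compare logistic EC50s and maxima, falling back on two-way ANOVA across shared concentrations if responses are too small to fit.

Three normal curves would support your sentence for this synapse. Weaker 2-AG and THC effects would indicate reduced CB1 function despite the WIN result.

Support for this masking comes from limited culture work, and other labs' results are mixed, so verify it in cerebellum with that comparison.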